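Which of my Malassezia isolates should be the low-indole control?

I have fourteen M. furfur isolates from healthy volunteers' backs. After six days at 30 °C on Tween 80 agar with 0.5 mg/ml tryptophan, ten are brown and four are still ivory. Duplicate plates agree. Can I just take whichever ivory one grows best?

Best answer: Not yet, because all four could be good producers. Browning depends on the strain and its carbon and inorganic sulfur supply, so making tryptophan the nitrogen source is not enough. Tween 80 agar can hide production at your dose, and duplicates simply repeat the bias. Its lack of added sulfur may be why, though that is unproven.

Replate all fourteen on mDixon without peptone (36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre). Try 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. On days 4 and 8, compare colony and agar colour with tryptophan-free and uninoculated plates.

Give anything still ivory about ten days on a second base, a glucose, salts and lipid medium containing sulfate but no ammonium. Browning there rules it out as your control.

For those remaining, check that growth is comparable, calculate blank-corrected supernatant OD400 divided by culture OD600 in broth, and confirm low indoles by LC-MS.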